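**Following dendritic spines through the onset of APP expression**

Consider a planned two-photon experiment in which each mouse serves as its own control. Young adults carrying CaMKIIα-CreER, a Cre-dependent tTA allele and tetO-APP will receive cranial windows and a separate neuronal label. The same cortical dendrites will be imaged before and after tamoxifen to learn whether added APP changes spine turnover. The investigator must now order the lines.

The tTA allele for this experiment should be ROSA-LNL-tTA, which raises total cortical APP two- to threefold in this cross. Microscopists may be drawn to ztTA, reportedly the more efficient converter with a fluorescent reporter. Combined with tetO-APP and either CaMKIIα-CreER or Thy1-CreER, however, it gives no detectable human APP in young adult cortex. The cause has not been identified.

A before-and-after design offers no protection against this failure. Labeled dendrites remain visible whether or not APP appears, and unchanged spines could be mistaken for evidence that APP has no effect.

Expression is therefore established before large-scale breeding or surgery. Prepare about four induced and four uninduced triple transgenics, collecting cortex 14 days after the first tamoxifen injection. Run about 30 μg of RIPA extract beside positive and nontransgenic lysates. Detect human APP with 6E10 (1:3000), total APP with Y188 (1:5000) and GAPDH as the loading control (1:5000). Express total APP/GAPDH relative to the nontransgenic mean. The uninduced lanes represent the baseline imaging sessions. When they lack human APP and the induced lanes show enough, breed the imaging cohort.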